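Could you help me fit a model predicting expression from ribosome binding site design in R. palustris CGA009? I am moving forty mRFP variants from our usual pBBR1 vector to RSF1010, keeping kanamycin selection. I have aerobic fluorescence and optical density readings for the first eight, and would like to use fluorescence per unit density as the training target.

Settle selection before fitting, or the model may learn plasmid loss. Kanamycin maintains pBBR1 with mRFP, but on RSF1010 it can leave less than one plasmid per chromosome in growing, fluorescent cultures. Default to a gentamicin marker at 300 µg/mL. Evidence is limited, so compare both drugs: time wild-type growth arrest, then watch drug-free plates for survivors for ten days. Prefer fast, irreversible arrest. For your exact RSF1010 construct, divide marker copies by chromosomal dxs copies using qPCR on mid-exponential total DNA. If the ratio is below one, rebuild and remeasure before training.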